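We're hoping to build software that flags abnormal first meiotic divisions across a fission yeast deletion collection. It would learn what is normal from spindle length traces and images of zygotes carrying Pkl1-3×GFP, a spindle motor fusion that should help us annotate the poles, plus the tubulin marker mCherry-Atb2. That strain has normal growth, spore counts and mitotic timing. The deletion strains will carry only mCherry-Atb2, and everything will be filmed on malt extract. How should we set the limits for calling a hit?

Change the training strain before you set any limits. In fission yeast, Pkl1-3×GFP gives a longer meiosis I metaphase and a shorter metaphase spindle, despite the normal features you list. Nearly all of its meiosis I anaphase spindles also have protruding microtubules. Software trained on it could flag healthy strains as fast and long-spindled, while passing mutants with a real delay.

1. Take the collection's parent, carrying mCherry-Atb2 and untagged Pkl1, as your reference. This choice matters more than any threshold.
2. Film about 20 reference and 20 tagged zygotes on the same batch of malt extract at 25°C. Acquire a stack each minute for 180–240 minutes.
3. Divide every trace into assembly, the metaphase length plateau and anaphase elongation. Compare the strains' lengths and durations within each phase, since a whole-movie average blurs where they differ.
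4. Mark protrusions and spindle collapses by eye. Include mitotic cells in the same fields, to tell effects of the medium from those of meiosis. Extend this scoring to about 100 cells per strain, because 20 can miss an event that affects a tenth of them. There is no firm baseline for protrusions in untagged cells on malt extract, so let your own counts supply it.
5. Exclude tagged movies from training for any phase in which they depart from the reference. Expect assembly to be usable and metaphase to be excluded. If both strains show an oddity, examine the medium, the tubulin marker and whether it belongs to normal meiosis before labelling it a defect.
6. If you still want a green motor for annotation throughout, try another tag and repeat steps 2–5 before using it. Otherwise, take the spindle ends from the tubulin channel, as the screen will have to.

Then collect the full training set from the reference strain. Set limits for each phase, using separate reference movies to choose a false-alarm rate that you can afford to follow up, and call hits against those limits.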